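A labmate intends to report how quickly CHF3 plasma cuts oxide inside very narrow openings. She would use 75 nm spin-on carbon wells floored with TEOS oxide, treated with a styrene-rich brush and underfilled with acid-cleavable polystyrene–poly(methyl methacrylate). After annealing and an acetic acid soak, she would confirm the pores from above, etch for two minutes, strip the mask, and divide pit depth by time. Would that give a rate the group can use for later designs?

Her rate would come out too low. Wells prepared this way retain a polymer plug tens of nanometers thick, invisible from above, so some or all of those two minutes would be spent on polymer. Stripping the mask would then erase the evidence.

She should first cross-section a few developed wells by transmission electron microscopy and measure the plug. Its thickness divided by the in-hole oxygen etch rate, plus overetch, gives the duration of a directional clearing step. After checking that sufficient mask survives that step, she should start timing the CHF3 etch on cleared wells.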